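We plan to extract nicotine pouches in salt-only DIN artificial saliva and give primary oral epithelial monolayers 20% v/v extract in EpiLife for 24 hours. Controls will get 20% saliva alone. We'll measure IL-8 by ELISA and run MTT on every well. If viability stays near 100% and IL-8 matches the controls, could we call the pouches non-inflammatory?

Most people would ask whether the cells were too damaged to secrete, but normal MTT readings would largely answer that. My concern is that your only baseline has itself had a fifth of its medium replaced.

A control that moves the readout in the treatment's direction narrows the gap between them. Fly researchers meet this with the inactive toxin used as a control for silencing neurons: it can weaken behaviour too, possibly through indirect toxicity, so the total deficit is understated. If your saliva already drives IL-8 hard, an irritating pouch could add little and be wrongly cleared.

So you couldn't say that yet. In these cells, protein-free saliva at 5–20% can raise IL-8 dose-dependently, up to about 15-fold, with normal viability. The cause is unknown, and the size rests on thin evidence. Test blank saliva at 1, 2.5, 5, 10 and 20% against medium alone, and take the highest level within a tolerance set beforehand from control variability. If none passes, extract in medium or pilot 3D tissue, which shows no consistent IL-8 rise. Then confirm that a known inflammatory stimulus still registers in your chosen vehicle.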